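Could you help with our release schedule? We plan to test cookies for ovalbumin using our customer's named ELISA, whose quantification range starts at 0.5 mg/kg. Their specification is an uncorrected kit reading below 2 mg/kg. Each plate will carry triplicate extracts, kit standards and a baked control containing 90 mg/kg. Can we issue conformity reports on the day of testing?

Most people would first ask about sensitivity, but your kit quantifies down to a quarter of the limit.

What catches my eye is a concentrated control beside trace samples. Whenever a conversion is carried between unlike materials, it imposes the first one's behaviour on the second. Egg recovery from cookies may be around 80% at your control's level and only 35–40% at a few mg/kg, so correcting with that control could understate true content twofold.

For that to happen, though, someone must convert a reading into content. Your specification is written in the reading itself. No recovery factor enters the decision, and the control only shows that the run worked.

So yes, report the same day. Confirm that the standards and control pass, compare each lot's mean with 2 mg/kg using your usual allowance for uncertainty, and label the result as an uncorrected kit reading.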